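Can an indicator create the activity it reports? I've been reading about slow calcium sensors, proteins that brighten when neurons fire. Strongly expressed in the mouse dentate gyrus, they make the cells more excitable, possibly by buffering calcium, and seizures can follow weeks later. What I take from this is that cells must live with whatever we use to watch them.

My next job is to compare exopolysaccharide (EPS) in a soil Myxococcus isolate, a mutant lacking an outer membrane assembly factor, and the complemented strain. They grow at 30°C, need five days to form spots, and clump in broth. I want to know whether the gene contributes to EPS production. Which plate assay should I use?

Any stain in the agar means five days of exposure, and a reporter present that long can change its host's physiology. Congo red, the obvious choice, would be my calcium sensor, though the error would run downward: inhibited cells leave less material to stain.

At the routine 20–30 µg/mL, this dye can inhibit envelope mutants whose EPS is normal. Complementation restores resistance too, so a rescued spot wouldn't settle anything. The evidence comes from one M. xanthus mutant, which makes it only a suspicion for my isolate.

I'll plate tenfold dilutions in triplicate with and without Congo red, and compare each strain's ratio of colony counts. Separately, I'll try 50 µg/mL calcofluor white and 20 µg/mL trypan blue, and claim reduced EPS only if growth is comparable and both stain weakly.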